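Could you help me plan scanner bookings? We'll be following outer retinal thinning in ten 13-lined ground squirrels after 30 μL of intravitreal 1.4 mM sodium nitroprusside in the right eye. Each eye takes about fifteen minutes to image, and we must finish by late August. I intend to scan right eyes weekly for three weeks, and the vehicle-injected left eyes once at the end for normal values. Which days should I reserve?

The calendar depends on where your normal values come from, and at present they come from exposed animals, after exposure. A reference measured only then may already have been altered by the treatment, and there's no earlier record to reveal it. If your left eyes have thinned by day 21, every point on the right-eye curve will show too little loss, and some damaged animals may pass as nonresponders.

That is a real risk at 1.4 mM, because nitroprusside can injure the opposite, vehicle-injected retina in this species. We don't know why, and the data are too few to supply a correction afterwards.

Reserve a baseline session before any injections, then days 1, 3, 7, 14 and 21, and image both eyes every time. Expect distortion by day 1, subsiding over days 7–14, so use the last two sessions for thinning. You also need squirrels randomized to vehicle in both eyes, of matching age and scanned in the same weeks. If you add five, for example, each session needs seven and a half hours of imaging, so consider two staggered batches with controls in each.

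Take registered volumes, and express each eye's loss as 1 − follow-up thickness/its own baseline. Compare right eyes with the vehicle-only animals for the drug effect, and left eyes with those same animals for injury on the opposite side.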